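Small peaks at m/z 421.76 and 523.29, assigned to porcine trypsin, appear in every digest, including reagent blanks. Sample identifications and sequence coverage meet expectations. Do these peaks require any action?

No action is needed. These are the familiar doubly charged autolysis peptides of porcine trypsin, corresponding to the singly charged ions at m/z 842.51 and 1045.56. Trypsin digests itself a little, even in its modified sequencing-grade form, so they are expected in anything that received enzyme, including reagent blanks. They often look more prominent in blanks because little else is present.

With small peaks and normal identifications and coverage, keep the digestion protocol as it is. Two routine habits are useful:

- Keep porcine trypsin in the contaminant database so that its spectra are assigned correctly, and remove it from the results before normalisation or biological interpretation.
- Use the peaks as free internal checks. Extracting m/z 421.7584 and 523.2855 gives a quick view of mass accuracy and retention time stability across a batch.

They would only deserve attention if they came to dominate a sample while its identifications fell. That usually means less protein went into the digest than intended, so you would check the protein input and the enzyme-to-protein ratio, typically about 1:50 by mass in solution.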